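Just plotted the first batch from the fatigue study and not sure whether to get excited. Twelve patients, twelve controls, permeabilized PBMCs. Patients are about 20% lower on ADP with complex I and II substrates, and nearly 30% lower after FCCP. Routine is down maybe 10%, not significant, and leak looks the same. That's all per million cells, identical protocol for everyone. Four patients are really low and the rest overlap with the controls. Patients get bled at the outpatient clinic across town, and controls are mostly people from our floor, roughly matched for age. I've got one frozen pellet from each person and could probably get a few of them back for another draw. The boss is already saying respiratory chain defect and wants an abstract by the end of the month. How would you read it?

I wouldn't call it a respiratory chain defect yet. My first suspicion is handling, because patient blood crosses town while control blood walks down the corridor. I'd consider these explanations, in order:

1. Delay or temperature in transit could lower capacity. Plot respiration against time from draw to isolation, and check viability, run date and any cytochrome c responses, especially for the four low patients.

2. The same digitonin dose may be too much for the patient cells. Storage can make PBMCs more sensitive, though a few hours may not matter. Excess lowers the FCCP rate first, then the ADP rate, while routine is measured beforehand, which fits your pattern. Those two rates should be about equal, so flag runs where their ratio is below 0.8, remembering that oligomycin or FCCP overshoot can also lower it.

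3. The cell mixture may differ. Older blood carries more granulocytes into the PBMC layer, where they count as cells but barely respire. Monocyte proportions and platelet contamination also shift the rate per million. Check any saved differentials, and run flow cytometry on new draws.

4. Patients may have fewer mitochondria per cell, perhaps through inactivity. Measure citrate synthase and protein in the pellets. If the gap disappears per unit of citrate synthase, that favors lower content or a different cell mixture.

5. There may be a real limit in electron transport or substrate supply. The larger gap after FCCP fits that, but damaged cells can look the same. Save lysate aliquots for complex I, II and IV activities, and practice on spare control cells first.

The quickest test is to bleed three or four controls, process half of each sample immediately, and send the other half on the clinic journey. If that costs 20 to 30%, you have your likely explanation.

Then recall the four low patients, ideally to your building, each alongside a control bled at the same time, with the operator blinded. If they can't travel, bleed the controls at the clinic. Run your usual digitonin dose beside a lower one. Staying low under those conditions would be worth getting excited about, although four of twelve doesn't establish a subgroup.

For the abstract, I'd write "lower ADP-stimulated and uncoupled respiration in patient PBMCs," give confidence intervals, and state the collection difference. Tell your boss the transport test takes about a week, and any reviewer will ask for it.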